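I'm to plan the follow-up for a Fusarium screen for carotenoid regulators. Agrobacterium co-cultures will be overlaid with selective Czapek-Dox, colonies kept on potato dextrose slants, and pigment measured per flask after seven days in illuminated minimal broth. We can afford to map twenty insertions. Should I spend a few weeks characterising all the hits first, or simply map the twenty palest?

The only evidence that these strains can manage on minimal medium will come from a shared plate. A dependence is easy to miss when something else is covering it. I remember that blocking sphingosine kinase 1 can appear ineffective in cultured cells, possibly because their serum contains its product anyway.

My equivalent of serum would be leftover hyphae and bacteria, perhaps feeding mutants with broken biosynthesis. The slants would sustain those mutants, and the flasks would starve them. Choosing the palest could fill my twenty places with false regulators.

I'll characterise first, since minimal selection doesn't exclude auxotrophs and this screen would concentrate them. I'll take bacteria-free, single-spore isolates on rich medium, wash their spores, and spot equal numbers apart on rich, drug-free Czapek-Dox and screening media, including the parent. After a week, anything thriving only on rich medium gets amino acid, vitamin and nucleobase pools. If a supplement restores both biomass and colour, that strain comes off my mapping list.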